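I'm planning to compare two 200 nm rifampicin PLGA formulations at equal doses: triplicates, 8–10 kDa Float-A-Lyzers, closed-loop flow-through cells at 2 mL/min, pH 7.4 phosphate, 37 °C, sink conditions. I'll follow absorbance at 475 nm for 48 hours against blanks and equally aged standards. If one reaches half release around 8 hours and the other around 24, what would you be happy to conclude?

If this comparison gave a wrong answer despite good blanks and standards, the likeliest unseen step would be passage through the dialysis membrane. Rifampicin must leave the particle and then leave the device before it is measured, and external sink conditions do not guarantee that the second step is fast. However, rifampicin is only about 823 Da, well below the cutoff, and a rough expectation for its transfer half-time is one to a few hours. That could noticeably inflate the 8 hour figure, but a delay shared by identical devices would not create a 16 hour gap. One formulation would have to hold back already released drug much more strongly, for example through abundant micellar surfactant or precipitation inside the device, and nothing described suggests that.

The other candidate is rifampicin's oxidation and hydrolysis over 48 hours. Equally aged standards account for much of this, but imperfectly, because drug released late has spent less time in buffer than the standard has. The correction could therefore distort the later percentages and the plateau. To produce a threefold difference in half-time, however, the error would have to be large and strongly different between formulations, which is unlikely in the same medium. The particles themselves remain behind the membrane and cannot scatter light in the measured solution.

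It would be reasonable to conclude that the 24 hour formulation releases rifampicin substantially more slowly under these conditions, with about a threefold longer apparent half-release time, taking half release as half the loaded dose. The times include membrane transit, so they should not be presented as intrinsic particle constants or predictions of release in vivo. A free-rifampicin run in the same device would quantify that delay if absolute rates matter, but the ranking should stand.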